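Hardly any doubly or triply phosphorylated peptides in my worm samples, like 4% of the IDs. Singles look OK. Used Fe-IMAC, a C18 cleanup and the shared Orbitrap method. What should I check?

My best bet is that the multiply phosphorylated peptides are staying on the Fe-IMAC resin, since they bind much more tightly than singles. Something like 10 to 30% is common, although it varies with the protocol. I would check in this order:

1. Rule out the search first, since that costs no sample. Allow at least three phosphates per peptide, enough total variable modifications and two missed cleavages. Count before localization filtering, which penalizes multiples.

2. Test the elution. Elute the used resin twice more with fresh 1% ammonium hydroxide in 50% acetonitrile and run that separately. If it is rich in multiples, add those elutions to your protocol. Acidify promptly, because prolonged high pH damages phosphoserine and phosphothreonine.

3. Look for C18 losses, as very hydrophilic peptides can wash through. Dry off the acetonitrile, load in 0.5 to 1% TFA, confirm a pH below 3 and keep washes small. Recover the flow-through on graphitic carbon to see what escaped. A trap column can lose the same peptides, so try direct injection starting at about 2% acetonitrile.

4. Suspect metal surfaces in the LC if the multiples you do see tail or carry over. Resuspending in about 20 to 50 mM citrate often helps, but agree this with whoever runs the instrument.

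5. Inspect the spectra. If you see strong, repeated losses of 98 Da with few sequence ions, the shared method may need longer injection times, around 100 ms, and stepped HCD near 25, 30 and 35. If it already uses a normalized collision energy of about 35 or above, most phosphates fall off the fragments. In that case, try MSFragger's labile mode, replacing variable phosphate with offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y and a fragment remainder of -18.01056, then localize with PTMProphet. This may help singles just as much, so check on one file whether the share of multiples rises.

To locate a physical loss quickly, take a standard containing singly and multiply phosphorylated peptides, or a casein digest. Inject one portion directly, one after C18 alone and one after the whole workflow, and see where the multiples drop relative to the singles.

If the standard survives, check your lysis, since worm phosphatases can act during slow disruption. Grind frozen worms straight into hot guanidine. If you still need more multiples, try SIMAC, which collects them as a separate fraction.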